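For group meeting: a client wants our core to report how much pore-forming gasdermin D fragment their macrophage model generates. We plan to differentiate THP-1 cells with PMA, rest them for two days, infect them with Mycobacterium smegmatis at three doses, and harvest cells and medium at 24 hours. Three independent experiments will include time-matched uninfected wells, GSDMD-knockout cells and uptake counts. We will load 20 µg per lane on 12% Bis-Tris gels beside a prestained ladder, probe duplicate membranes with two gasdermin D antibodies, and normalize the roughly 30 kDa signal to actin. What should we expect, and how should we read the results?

We expect full-length gasdermin D near 53 kDa and probably some fragment near 31 kDa after infection, though its rise with dose is uncertain. PMA can cause background cleavage, but the rest period and time-matched wells address that. Bacterial proteins might cross-react near 30 kDa, which infected knockout cells should expose, and uptake counts will reveal unequal infection.

Equal protein loading and actin normalization are more troubling. They work when cells stay intact and the sample represents the population. Here, the fragment destroys the cells that make it. By 24 hours, the strongest responders may have detached or lysed, leaving a lysate of survivors. Collecting medium helps, but its protein will be mostly serum if serum is present, and its actin rises with death. The ratio could therefore flatten or fall even as cleavage increases.

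We also can't identify the active fragment from size alone. Cleavage at Asp275 produces both the pore-forming N-terminal piece and a C-terminal piece of roughly 22 kDa, and anomalous migration against a prestained ladder could blur that distinction. Both would vanish in the knockout, and two antibodies could agree simply because they recognize the same half. Caspase-3 products near 43 and 20 kDa should be easier to separate and would suggest inactivation.

We will proceed with one of the two antibodies specific for the cleaved N-terminal fragment ending at Asp275. We will also replace the 20 µg loading with equal fractions of each well, combining attached cells, floating cells and protein precipitated from low-serum medium, and report signal per cell seeded. The client should read the result as relative N-terminal fragment recovered at 24 hours, which establishes cleavage but does not measure total production or the number of pores.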